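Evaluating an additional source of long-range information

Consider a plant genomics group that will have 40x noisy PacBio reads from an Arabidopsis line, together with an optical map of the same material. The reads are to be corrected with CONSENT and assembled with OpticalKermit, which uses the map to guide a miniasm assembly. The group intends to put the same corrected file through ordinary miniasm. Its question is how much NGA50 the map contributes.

Reusing corrected reads does serious damage when CONSENT output takes the place of Canu's own correction, which in Arabidopsis reduces NGA50 by more than a factor of ten. Correction also deserves a separate decision when the aim is to find the best miniasm pipeline, since some correctors fragment its contigs.

Here, both assemblies are built on miniasm, and the quantity sought is the contribution of the map. The two runs therefore need identical reads. Giving one of them raw reads would mix the effect of correction with the effect of guidance.

Correct the reads once, and assemble that file with and without the map, holding the shared settings constant. Evaluate both against one reference, count misassemblies, and calculate the relative gain as (guided NGA50 − unguided NGA50) / unguided NGA50. An error-free simulated map can be expected to add between a few percent and a third, with no extra misassemblies. For a real map, the unguided run is what confirms the benefit.

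The group should proceed as planned, adopting the guided assembly if NGA50 rises without added misassemblies and otherwise retaining the unguided one.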